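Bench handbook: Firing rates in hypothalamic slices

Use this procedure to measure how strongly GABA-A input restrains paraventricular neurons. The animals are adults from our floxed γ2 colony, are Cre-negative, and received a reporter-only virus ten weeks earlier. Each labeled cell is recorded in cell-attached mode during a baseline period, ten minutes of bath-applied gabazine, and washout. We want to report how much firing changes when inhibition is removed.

Weeks of disinhibition after adult γ2 deletion can kill these neurons, so late phenotypes in deletion experiments require survival checks through the endpoint. These animals never had Cre, and their γ2 remained intact. Inhibition is removed only for minutes during recording, so the standard paired comparison is appropriate.

1. Record at least five minutes of stable baseline, because drift can imitate a drug response.

2. Apply gabazine and measure firing once the bath has exchanged, so that you capture the full effect.

3. Wash out the drug and look for recovery, which helps distinguish a drug effect from a deteriorating recording.

4. Interleave vehicle recordings and match the time of day, since elapsed time and daily rhythms can both affect firing.

5. Subtract baseline firing from firing in gabazine for each cell. Account for mouse identity in the statistics, because cells from one animal are not independent.

Report the difference as the acute effect of GABA-A blockade. No serial apoptosis staining or gene replacement is needed.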